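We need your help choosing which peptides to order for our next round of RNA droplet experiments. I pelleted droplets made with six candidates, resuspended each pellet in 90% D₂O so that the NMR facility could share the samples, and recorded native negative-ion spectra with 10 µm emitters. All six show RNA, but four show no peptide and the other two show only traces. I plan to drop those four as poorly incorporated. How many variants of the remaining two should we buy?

Hold the order, because your ranking may reflect detectability. D₂O can remove most of a peptide's negative-ion response, probably by heavy sodium adduction, without much affecting RNA.

First, prepare the six pellets again in H₂O and keep concentrations, emitters and settings unchanged. Any peptide that reappears was being hidden by the solvent and remains a candidate. For samples that must stay deuterated, emitters near 1 µm, ammonium acetate or in-source activation offer partial rescue. Then rank incorporation by quantitative NMR, since peak heights are biased in either solvent, and choose variants from that ranking.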